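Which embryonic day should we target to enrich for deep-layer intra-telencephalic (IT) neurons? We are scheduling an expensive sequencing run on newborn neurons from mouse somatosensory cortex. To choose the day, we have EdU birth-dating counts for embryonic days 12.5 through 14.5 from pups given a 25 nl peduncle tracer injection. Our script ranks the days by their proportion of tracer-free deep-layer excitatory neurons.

Reclassify the neurons before booking the run. Small peduncle injections chiefly label day 13.5 births and miss the non-callosal day 12.5 cohort, so your ranking can falsely favor the earliest day. In fresh birth-dated pups, saturate the corpus callosum with fluorescent cholera toxin B on postnatal day 5, before transient IT axons disappear. Five days later, rank the cohorts by the tracer-positive fraction of their deep-layer excitatory neurons in the opposite hemisphere, excluding poorly filled brains. Expect day 14.5 to supply most layer 5 IT neurons and about half of those in layer 6.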